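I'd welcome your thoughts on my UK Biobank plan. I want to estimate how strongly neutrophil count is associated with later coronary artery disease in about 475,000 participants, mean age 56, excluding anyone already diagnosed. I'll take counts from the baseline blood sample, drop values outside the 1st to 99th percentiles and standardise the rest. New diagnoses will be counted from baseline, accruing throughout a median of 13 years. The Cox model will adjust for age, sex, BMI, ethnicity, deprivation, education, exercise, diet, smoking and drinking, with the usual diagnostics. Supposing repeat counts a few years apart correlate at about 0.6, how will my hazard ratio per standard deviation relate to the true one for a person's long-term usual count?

A single neutrophil count combines someone's usual level with temporary variation from minor infections, time of day and measurement error. A repeat correlation of 0.6 suggests that about 60% of the variance reflects lasting differences between people. The rest flattens the fitted slope, which is regression dilution, and a large sample does nothing to remove it.

Could undiagnosed coronary disease raise baseline counts and push the other way? That would mainly affect people diagnosed in the first year or two. With existing cases excluded and diagnoses accruing over 13 years, they are a small share of events, perhaps a tenth. Their association would have to be several times stronger than everyone else's to offset the dilution, which is implausible for quiet, stable disease, so I'd still expect attenuation.

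How much depends on which standard deviation we mean. For a fixed difference in count, your log hazard ratio will be roughly 0.6 of the true one. But usual counts are less spread out than measured counts, so per standard deviation of usual count, the factor is the square root of 0.6, about 0.77. An observed 1.15, for example, would correspond to roughly 1.20 per standard deviation of usual count, or 1.26 for a usual difference as large as one measured standard deviation.

So your hazard ratio will lie closer to 1 than the true one, understating it by roughly a quarter on the log scale when each uses its own standard deviation.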